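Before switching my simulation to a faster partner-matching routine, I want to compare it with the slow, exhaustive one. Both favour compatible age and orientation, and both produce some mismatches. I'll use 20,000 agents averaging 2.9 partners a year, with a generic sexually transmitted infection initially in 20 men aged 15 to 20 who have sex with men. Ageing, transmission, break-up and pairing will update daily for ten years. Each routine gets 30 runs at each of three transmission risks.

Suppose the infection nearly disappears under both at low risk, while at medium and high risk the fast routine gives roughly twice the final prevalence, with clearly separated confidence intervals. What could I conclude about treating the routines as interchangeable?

The obvious reading is that the routines are not interchangeable. With the same population, starting infections and transmission risks, changing only the matching method roughly doubles final prevalence in two of three settings. Clearly separated intervals from 30 runs each make chance a poor explanation. Agreement at low risk offers little reassurance, because an infection that can barely sustain itself will fade on many quite different partnership networks.

Could this be an artefact of putting all 20 infections in young men who have sex with men? Wider spread depends on partnerships that lead out of that group, so a routine that makes more age or orientation mismatches could let infection escape earlier and gain a head start. To undo the conclusion, though, the seeding would have to create a gap between routines that actually form equivalent networks. It cannot do that systematically, since both get the same starting condition, and the luck of early escape or extinction is already reflected in the variation among runs. If infection escapes more readily under the fast routine, that is itself a difference in who gets paired with whom. Different seeding might change the size of the gap, but an outbreak starting in one subgroup is a reasonable thing to model, and a substitute routine needs to handle it.

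The obvious reading therefore holds. The fast routine is not a drop-in replacement, because the choice of routine materially changes predicted prevalence when the infection persists. The factor of two belongs to these settings and this ten-year horizon, and the comparison does not tell you which routine is closer to real partnering. If your aim is to reproduce the exhaustive routine's results, keep using it until the fast one has been adjusted to agree at medium and high risk.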